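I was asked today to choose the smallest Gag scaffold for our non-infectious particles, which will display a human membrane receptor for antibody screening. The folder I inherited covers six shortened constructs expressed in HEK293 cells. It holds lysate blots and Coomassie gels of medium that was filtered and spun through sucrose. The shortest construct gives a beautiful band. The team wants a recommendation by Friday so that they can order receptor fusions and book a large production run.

I will recommend holding the order until electron microscopy shows that our preferred scaffold makes particles. Everything downstream assumes a receptor displayed on a spherical shell, and these gels only tell me that Gag leaves the cells and sediments. An assembly-defective protein can do that in amounts visible by Coomassie, probably as aggregates on shed membrane. We could spend the whole production budget on debris.

Here is what I need to do.

1. I will set up independent transfections of the candidates, full-length Gag and empty vector in our production cells. Reports that a region is dispensable in a proviral clone may not hold for Gag expressed alone.

2. At around 48 hours, I will harvest pellets and lysates and fix producer cells.

3. I will blot both fractions for an epitope that every construct retains. Release of pelletable Gag is 100 × (candidate pellet/lysate) / (full-length pellet/lysate).

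4. I will have thin sections cut, starting with that attractive shortest construct, and search the plasma membrane, cytoplasm and space between cells. The full-length control must show dense spheres about 100 nm across.

5. I will pass candidates that have a band, round buds and free particles. Broad, dense patches alone suggest defective assembly, however good the gel looks. Where release is poor, tethered particles point to scission, internal ones to targeting, and no structures despite expression to an early assembly block.

6. Wherever the gel and sections disagree, I will image the pellet for rare or irregular particles. Protease protection and myristoylation dependence offer no shortcut, because vesicles carrying Gag could show both.

7. I will compare the passing constructs by pellet yield and choose the smallest that supplies enough.

The evidence for this false positive is narrow, so all six may be fine. For Friday, I can say only that the shortest is released in pelletable form and that its ability to form particles is undetermined.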